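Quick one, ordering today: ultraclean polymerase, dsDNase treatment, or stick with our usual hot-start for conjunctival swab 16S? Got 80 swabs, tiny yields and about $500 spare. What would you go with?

I'd order an ultraclean hot-start master mix certified low in bacterial DNA, about 200 reactions, plus DNA-free water. It reduces PCR background with little optimisation.

- Choose dsDNase instead if your current mix is already validated on these swabs but its no-template controls amplify. Treat the mix and inactivate the enzyme before adding template, and check for lost sensitivity.
- Keep your usual hot-start if several no-template controls stay clean at your full cycle number.

Neither purchase removes extraction kit contaminants, so save about half the money for sequencing controls: three or four air-exposed swabs, a blank per extraction batch, no-template controls and a diluted mock. Split one blank into five PCRs to see which contaminants are consistent, since rare ones land in tubes by chance and can appear in a swab but miss its blank. Try the new mix on spare swabs and blanks first, at around 30 to 35 cycles, then use one lot for all 80.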